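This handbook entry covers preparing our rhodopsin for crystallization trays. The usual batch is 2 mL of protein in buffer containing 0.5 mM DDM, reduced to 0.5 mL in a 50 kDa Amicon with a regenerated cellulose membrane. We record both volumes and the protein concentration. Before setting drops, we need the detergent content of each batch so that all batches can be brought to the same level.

1. Record the device, membrane, cutoff and starting detergent concentration. These govern retention, which micelle mass does not predict. Dilute DDM accumulates in our unit but passes through 50 kDa polyethersulfone, so never swap them without recalculating.
2. Take 0.56 as the provisional concentration factor, cf, because retention here is partial. Zero would mean no accumulation, and one would mean complete retention.
3. Calculate free DDM as initial × [1 + cf × (n − 1)], where n is the fold concentration. Our batch gives about 1.3 mM, well above the buffer value.
4. Multiply by the retentate volume and add bound detergent. This is usually below two grams per gram of protein, but it can dominate the total.
5. Add a stock volume equal to (target × sample volume − amount present) / (stock concentration − target). The denominator allows for the added volume.
6. Spin buffer alone identically and check that detergent in the retentate and filtrate adds up to the feed, since the factor has little replication behind it. Assay protein-rich batches directly, because they may retain more.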